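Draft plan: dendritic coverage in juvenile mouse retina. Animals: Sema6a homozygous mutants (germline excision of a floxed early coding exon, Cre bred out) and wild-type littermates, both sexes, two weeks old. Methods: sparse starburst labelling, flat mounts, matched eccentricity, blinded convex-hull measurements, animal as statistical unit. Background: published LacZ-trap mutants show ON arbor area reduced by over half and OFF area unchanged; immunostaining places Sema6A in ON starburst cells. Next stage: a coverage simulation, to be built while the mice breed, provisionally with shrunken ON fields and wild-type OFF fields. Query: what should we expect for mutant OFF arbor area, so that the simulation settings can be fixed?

The straightforward prediction is normal OFF area, because the trap mutants showed that and the protein was detected in ON cells. Matched eccentricity, littermates and blinded analysis by animal deal with the obvious measurement biases, and breeding out Cre removes concerns about its toxicity or continuing mosaic excision.

But these mice carry a different allele. If their OFF arbors turned out smaller, what would explain it? A LacZ trap depends on splicing into an inserted cassette, so it can leave some normal transcript or a fusion protein retaining part of Sema6A. Germline removal of an early coding exon is more likely to abolish function, provided it disrupts translation. Residual activity in the trap could have been enough for OFF cells while failing the more demanding ON cells.

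That would require a route by which Sema6A reaches OFF cells, and there is one. Both starburst populations express its receptor, PlexinA2, and their processes develop close together before separating into layers. Other retinal neurons also make Sema6A, and a germline deletion removes every source. Staining in ON cells therefore does not show that OFF cells are independent of it, nor does it exclude weak or transient expression in OFF cells themselves.

The case for unchanged area thus rests mainly on the trap being equivalent to a complete null, which the plan does not establish. Its strong ON phenotype does suggest considerable loss of function, so any newly exposed OFF defect should be milder. I lean towards a modest reduction in OFF area, smaller than the ON reduction, though my confidence is limited and I cannot justify a percentage.

I would not fix OFF fields at wild-type size. Build the simulation with OFF area adjustable from normal down to an ON-sized deficit, and set its value from the first blinded cohort of this excision line.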